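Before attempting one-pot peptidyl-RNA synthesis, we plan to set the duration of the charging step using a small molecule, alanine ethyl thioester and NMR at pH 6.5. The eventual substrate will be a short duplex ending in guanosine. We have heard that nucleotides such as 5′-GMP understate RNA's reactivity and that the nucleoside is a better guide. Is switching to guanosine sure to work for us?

It is the right default, but findings vary from lab to lab.

1. Leave off the phosphate, because a 5′-monoester sharply lowers diol acylation, while nucleosides and RNA ends react well.
2. Follow 2 mM guanosine with 200 mM thioester in 0.5–1 M MES for 24 hours at room temperature. Skip protection, since the 5′-hydroxyl barely reacts.
3. Run GMP and your duplex alongside, all verified at pH 6.5, to test the match.
4. Time the step using guanosine unless it diverges markedly from the duplex or forms appreciable 5′-ester. In either case, use the duplex.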